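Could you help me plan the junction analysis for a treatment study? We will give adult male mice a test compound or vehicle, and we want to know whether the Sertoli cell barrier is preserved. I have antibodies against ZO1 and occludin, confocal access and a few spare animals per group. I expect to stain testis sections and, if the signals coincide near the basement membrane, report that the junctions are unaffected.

Use the spare animals to compare sections with whole-mounted tubules before making that claim. In adult mice that lack claudin-11, sections show exactly your expected pattern, yet whole mounts show ZO1 in pieces and the barrier admits antibody-sized tracers. It isn't established that a treatment can do likewise, but if yours does, you would wrongly clear it.

Section one testis from each animal for your two markers. Tease tubules from the other, digest briefly with collagenase, fix, permeabilize, block and stain for ZO1. Have someone unaware of treatment score near-wall confocal projections for unbroken cell outlines.

Fragments in vehicle controls mean the preparation needs work. Fragments only in treated whole mounts mean cross-sections cannot vouch for continuity. Two abnormal views let you screen by section, while two normal views support continuous ZO1.

Finally, inject sulfo-NHS-LC-biotin between the tubules of separate fresh testes, hold them on ice for 30 minutes, then fix, section and detect biotin. Describe the barrier as sealed to this tracer only when staining ends at the junctions.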